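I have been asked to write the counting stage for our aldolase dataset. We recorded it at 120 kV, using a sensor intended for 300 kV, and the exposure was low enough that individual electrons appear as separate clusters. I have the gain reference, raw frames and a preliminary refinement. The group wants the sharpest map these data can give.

My instinct is to take each cluster's centre of mass, but that assumes charge falls evenly around the entry point. A large cluster can have a weak tail, probably from backscattering, which pulls the average sideways. Its brightest pixel is therefore the better position. Yet any single point claims more precision than I have, and sharing the count across the footprint should do better by damping high-frequency noise.

After gain correction and thresholding, I will group connected pixels. Clusters of one to four pixels will get sub-pixel centroids. Those of five or more will contribute 1/N to each of their N pixels, so an eight-pixel cluster gives one eighth apiece, regardless of brightness.

Five is provisional, since it comes from just one camera model. I will reconstruct each size separately, matching event counts, particles and alignments, and move the boundary to where half-map agreement falls sharply. Then I will rerun everything from motion correction, because improved alignment may supply much of the benefit.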